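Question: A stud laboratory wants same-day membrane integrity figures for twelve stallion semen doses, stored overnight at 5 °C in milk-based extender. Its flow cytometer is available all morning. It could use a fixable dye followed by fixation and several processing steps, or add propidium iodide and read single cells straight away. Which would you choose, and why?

Model answer: Reading only single cells sets some material aside, and this biases a measurement if that material is both substantial and distinctive. Cultured mouse intestine, for example, can seem unresponsive because its responding villi are thrown out with the medium.

For sperm, the equivalent loss occurs in capacitating media. Motile cells agglutinate and are excluded, lowering apparent integrity by 20–30 percentage points. Staining, fixing and then disaggregating is worthwhile under those conditions.

These doses, however, are in milk-based extender, where that agglutination is not expected and live staining is a sound method. There is no hidden population of live cells for the longer procedure to recover, and no wait for the instrument to justify fixing. I would add propidium iodide and read the doses directly.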